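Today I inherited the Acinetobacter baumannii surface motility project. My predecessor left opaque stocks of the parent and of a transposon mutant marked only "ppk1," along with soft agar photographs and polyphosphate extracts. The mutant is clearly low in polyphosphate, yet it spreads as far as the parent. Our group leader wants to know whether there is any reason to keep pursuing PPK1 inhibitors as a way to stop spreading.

I need to know which ppk1 this is, because the species has two. Losing PPK1B drains polyphosphate while sparing motility and biofilm. Losing PPK1A impairs both behaviors with little effect on the pool. Low polyphosphate therefore cannot justify abandoning the family.

I will map the insertion, find all copies by protein similarity, and measure spreading in matched opaque mutants of each, however normal their polyphosphate looks. Any defect must reverse on complementation. This pattern rests on one strain and other groups' findings vary, so I will test it in ours.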